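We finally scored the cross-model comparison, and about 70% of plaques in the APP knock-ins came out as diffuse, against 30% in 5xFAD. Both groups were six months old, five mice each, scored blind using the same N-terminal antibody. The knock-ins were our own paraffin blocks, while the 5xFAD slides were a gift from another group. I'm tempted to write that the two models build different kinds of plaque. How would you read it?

I wouldn't write that yet, because model and tissue preparation are completely confounded. The result is plausible, as 5xFAD is known for early dense-cored plaques. But fixation, section thickness and formic acid retrieval all change how diffuse a plaque looks, and blind scoring can't remove that. In particular, PFA (and probably formalin) followed by formic acid can make knock-in plaques look diffuse with an N-terminal antibody, which could inflate your 70%. The models may also be at different stages of deposition at six months.

First check your own fixative and retrieval, and ask the other group how their slides were fixed, cut, retrieved and stained. Then run thioflavin S on spare sections from both sets, without formic acid, which disrupts the fibrils it binds. Compare the fraction of plaques with a core, using adjacent Aβ-stained sections for the total, in matched regions and with the mouse as your unit. If the gap persists, it's more likely biological, and if it collapses, suspect the immunostaining.

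To make the claim properly, get about five 5xFAD brains and fix, embed and stain them alongside sex-matched knock-ins. Fix one hemisphere for a day in Bouin's or Davidson's, which keep knock-in plaques solid, and the other in PFA, since the two models may not respond alike to one fixative. Trust a difference that holds in both. Their blocks, recut in your lab, would be second best because fixation would still differ.

For now, you could write, "Diffuse plaques were more frequent in knock-in than in 5xFAD sections (about 70% versus 30%), although the tissues were prepared in different laboratories and the difference may reflect fixation or retrieval."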